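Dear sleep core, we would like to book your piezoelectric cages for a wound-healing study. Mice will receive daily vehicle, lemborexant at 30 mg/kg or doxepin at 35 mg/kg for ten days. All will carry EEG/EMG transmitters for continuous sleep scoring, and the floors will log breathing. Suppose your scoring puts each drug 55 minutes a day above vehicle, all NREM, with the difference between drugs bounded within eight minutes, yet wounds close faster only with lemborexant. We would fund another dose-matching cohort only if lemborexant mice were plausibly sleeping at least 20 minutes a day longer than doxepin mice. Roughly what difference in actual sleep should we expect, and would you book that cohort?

The first thing to establish is which signal defines sleep. Piezoelectric scoring infers it from stillness and regular breathing, a relationship that holds in undrugged mice but can fail when a sedated animal lies awake. Here the floors only log breathing, and every mouse is scored by EEG/EMG. Motionless wakefulness should therefore still be recognized by its activated cortical signal.

EEG/EMG scoring in turn requires that slow, high-amplitude activity with low muscle tone continues to mark NREM under treatment. Orexin blockade by lemborexant preserves that signature, as does histamine blockade by doxepin. At 35 mg/kg, doxepin also has antimuscarinic activity that could slow the waking EEG, but muscle tone and arousal transitions help separate that state from sleep. Some ambiguous epochs are possible. To reach the funding threshold, however, errors would have to favor doxepin by at least 12 minutes daily even at the edge of the stated bound, and by about 20 from its center. That is roughly a fifth to over a third of the entire drug effect, and nothing supplied points to such a bias.

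Different durations of action could mislead if recording covered only the hours after dosing, but continuous scoring captures later rebound. Doxepin can suppress REM, yet REM is measured here, and the stated gain is all NREM for both drugs. Implantation and handling are shared across groups, while sampling uncertainty is already covered by the eight-minute bound.

Faster closure with lemborexant does not itself imply hidden sleep. The drugs act on different receptors, and doxepin's effects on histamine, acetylcholine and noradrenaline signaling could influence repair at identical sleep duration. Matching the minutes again would not resolve that.

The expected difference in actual sleep is about zero, within roughly eight minutes a day either way. A 20-minute lemborexant advantage is unlikely, so the additional dose-matching cohort should not be booked. Confidence is fairly high because sleep is measured continuously by EEG/EMG.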